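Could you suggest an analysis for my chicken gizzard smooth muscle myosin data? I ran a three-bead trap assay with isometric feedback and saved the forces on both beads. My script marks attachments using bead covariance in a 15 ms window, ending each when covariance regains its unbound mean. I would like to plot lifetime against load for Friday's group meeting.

A quick plot could understate both lifetimes and loads. During feedback, covariance can momentarily reach the unbound mean with myosin still attached, chopping one event into pieces whose baselines are taken under tension.

Before discarding or measuring anything, join consecutive events wherever they are under 30 ms apart (twice your window) and force on the steered motor bead never regains baseline between them. Require both, since timing alone would join real rebindings.

This working rule comes from cardiac myosin, so overlay your joins on the force trace and confirm that tension persists.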